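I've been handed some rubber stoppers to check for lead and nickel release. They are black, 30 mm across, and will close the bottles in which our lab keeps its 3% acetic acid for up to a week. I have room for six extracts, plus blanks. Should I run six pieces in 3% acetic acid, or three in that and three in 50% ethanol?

Relying on a lone extractant makes me pause, because a proxy can understate what other liquids remove. Food-contact elastomers are a case in point: ethanol can release much more lead or nickel than acid, so general approval takes both, with each metal judged on the higher figure.

But that mistake requires a gap between the test liquid and the service liquid, and here they are identical. Whatever ethanol could extract has no bearing on these bottles, and splitting the tubes would halve my useful replicates.

I'll put all six pieces in acid, at 2 mL per cm² for ten days at 40 °C, and measure them alongside the blanks.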